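A feeble signal from thawed yeast membranes might suggest that the cells had little activity of their proton pump, Pma1. But frozen storage itself lowers that activity, even in glycerol, and a strong band on a gel gives no warning. Customary storage can keep a protein present without keeping it functional.

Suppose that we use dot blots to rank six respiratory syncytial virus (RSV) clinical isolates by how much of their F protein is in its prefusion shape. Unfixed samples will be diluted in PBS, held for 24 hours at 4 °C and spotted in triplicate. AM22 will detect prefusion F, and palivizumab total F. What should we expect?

Here too, stored material stands in for fresh, although a delicate property may not survive the wait.

| Yeast | RSV |
|---|---|
| Frozen storage | A day of refrigeration |
| Pump activity | AM22 signal |
| Reassuring gel band | Palivizumab signal |

Expect any cold-sensitive isolate to read low with AM22 and normally with palivizumab. It would be wrongly ranked as naturally poor in prefusion F.

The yeast case cannot tell you which temperature to choose. For unknown reasons, many RSV isolates are less stable at 4 °C than at 20 °C. Hold these samples at 20 °C and spot them within an hour or two, since prefusion F declines there too. Refrigerate only isolates whose prefusion signal, relative to total F, stays near its fresh value after the full 24 hours.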